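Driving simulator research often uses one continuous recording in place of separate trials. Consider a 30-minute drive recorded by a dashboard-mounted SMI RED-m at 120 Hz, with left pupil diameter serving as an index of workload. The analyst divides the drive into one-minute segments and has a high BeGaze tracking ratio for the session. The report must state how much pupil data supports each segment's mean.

The session's ratio cannot supply this figure, even as an average. BeGaze treats time labeled as blinking as successfully tracked, and there is apparently no upper limit on a blink's length. When a driver's posture hides one eye, many seconds can disappear under that label without lowering the score.

Work instead from exported timestamps, diameters and event labels. In each unprocessed segment, count left-eye samples with a diameter above zero and no blink label. Measured seconds equal the count divided by 120, and coverage equals the count divided by 7,200. Measure blink durations before segmenting, so that boundaries do not split long gaps. Begin by excluding segments that overlap a blink longer than 5,000 ms, and review coverage in the rest. Remove 100 ms before and after blinks, complete cleaning, and recount for usable seconds. Report the median and minimum of both times, with exclusions.

Evidence for this behavior is narrow and comes from the RED250. Check your system by plotting whole-drive coverage against the ratio. Clean drives may differ only by ordinary blinking time.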